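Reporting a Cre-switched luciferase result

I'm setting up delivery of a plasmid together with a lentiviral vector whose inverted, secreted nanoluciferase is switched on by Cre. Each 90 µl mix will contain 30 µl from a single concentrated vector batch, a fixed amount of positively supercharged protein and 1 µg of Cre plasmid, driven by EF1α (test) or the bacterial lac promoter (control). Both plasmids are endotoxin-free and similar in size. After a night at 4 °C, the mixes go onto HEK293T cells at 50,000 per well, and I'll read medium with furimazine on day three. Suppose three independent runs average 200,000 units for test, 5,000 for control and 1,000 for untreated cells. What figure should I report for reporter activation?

Fold activation comes from ordinary plasmid reporter assays, where it relies on both arms receiving equal reporter and on the control representing the unswitched state. A concentrated lentiviral stock is less clean than plasmid, because it can bring along nanoluciferase made in the producer cells, as well as a few already flipped genomes. That would matter if you compared against untreated cells alone. Here, both arms receive 30 µl of the same batch, with the same protein, DNA mass and overnight incubation. Carryover and reporter leak are therefore contained within the control's 4,000 units above background, only about 2% of the test signal.

The comparison also relies on the control making little Cre. The lac promoter is not a functional mammalian promoter, although cryptic transcription from a plasmid can yield traces of Cre, and recombination is permanent. Any such contribution is also confined to those 4,000 units. It could make your ratio conservative relative to a completely Cre-free baseline, but it cannot explain the test signal or invalidate a comparison with the stated control.

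Report about 50-fold activation over the lac-Cre control after background subtraction: (200,000 − 1,000) divided by (5,000 − 1,000) is 49.75. Give the raw means alongside it, which correspond to 40-fold without subtraction. The 200-fold ratio over untreated cells is only signal over assay background, since those cells never received the reporter.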